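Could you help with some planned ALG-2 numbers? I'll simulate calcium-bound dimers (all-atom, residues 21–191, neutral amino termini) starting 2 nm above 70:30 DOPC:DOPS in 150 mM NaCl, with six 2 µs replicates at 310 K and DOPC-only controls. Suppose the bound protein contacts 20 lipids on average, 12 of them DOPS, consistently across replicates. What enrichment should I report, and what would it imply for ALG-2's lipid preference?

Report a twofold enrichment of DOPS. It makes up 12 of 20 contacting lipids, or 60%, against 30% in the bilayer, where random sampling would give six. DOPC is correspondingly depleted to 0.57 times its bulk share. This implies that calcium-bound ALG-2 prefers anionic DOPS to zwitterionic DOPC, consistent with electrostatic attraction.

The omitted first 20 residues could alter that preference if they carried a strong lipid-binding element, such as a cluster of basic residues. They are instead a flexible stretch rich in alanine, glycine and proline, with little charge, so they are unlikely to change headgroup selection much. Your neutral termini also avoid adding an artificial positive charge at the cut.

Lipids diffuse roughly several nanometres in 2 µs, enough to exchange around the protein, and agreement across six replicates argues against a lucky starting arrangement. Give the enrichment for residues 21–191 with your contact cutoff and the spread between replicates, and use the DOPC-only runs to show whether DOPS also increases the time spent bound.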